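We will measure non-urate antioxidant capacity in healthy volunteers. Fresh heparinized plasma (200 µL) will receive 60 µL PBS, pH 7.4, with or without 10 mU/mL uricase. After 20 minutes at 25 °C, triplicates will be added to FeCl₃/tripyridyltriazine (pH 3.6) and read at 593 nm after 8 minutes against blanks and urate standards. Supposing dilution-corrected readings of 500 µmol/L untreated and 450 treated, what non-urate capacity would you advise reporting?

Let's put the urate and the enzyme side by side. Healthy plasma contains roughly 300 µmol/L urate, so our 200 µL holds about 60 nmol. We add 60 µL of 10 mU/mL uricase, or 0.6 mU, which converts at most 0.6 nmol per minute. Twenty minutes therefore removes about 12 nmol, a fifth of the urate, and pH 7.4 is below the usual enzyme's optimum. Even if 10 mU/mL meant the final concentration, our ceiling would be only 52 nmol.

Now we check the readings. In urate equivalents, a fall of 50 µmol/L is 10 nmol, close to our enzyme's limit. Urate normally supplies roughly 60% of this ferric-reducing signal, so complete removal should take 500 down to around 200. The small drop most likely reflects incomplete digestion.

We shouldn't report a non-urate capacity from these data, because 450 still includes most of the urate. Let's repeat with roughly 0.5–1 U/mL final uricase, mixing in air because dissolved oxygen barely matches the urate, and adding catalase to both arms to remove the peroxide formed. Once the signal plateaus and an independent assay confirms that urate is gone, we can report the remainder, probably near 200 µmol/L urate equivalents.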